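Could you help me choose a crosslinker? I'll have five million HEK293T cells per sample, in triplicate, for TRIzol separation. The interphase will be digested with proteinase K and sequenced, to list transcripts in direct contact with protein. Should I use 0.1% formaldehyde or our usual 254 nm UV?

A small input and a low-efficiency capture step often mean that real targets vanish below detection. When people use this separation to discover proteins, UV gives much less than mild formaldehyde, probably because it links only a minority of the bound molecules. For that job, with your cell numbers, I would choose formaldehyde.

That shortfall matters only when the proteins are what you measure, and you are digesting them away. A few crosslinks are enough to take a transcript to the interphase, so RNA recovery can be high even when most of its proteins are lost. UV also reports direct contact, which is your question. Irradiate at 400 mJ/cm², do the three separations, and sequence as usual.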